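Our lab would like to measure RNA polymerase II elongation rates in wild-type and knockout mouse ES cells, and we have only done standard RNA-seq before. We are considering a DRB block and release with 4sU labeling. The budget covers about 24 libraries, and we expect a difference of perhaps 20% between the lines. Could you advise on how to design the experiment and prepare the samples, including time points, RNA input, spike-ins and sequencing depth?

DRB release with 4sU is a good choice, and I'd follow the DRB/TTchem-seq protocol from the Svejstrup lab. Use two genotypes, four release times (10, 20, 30 and 40 minutes) and three biological replicates, ideally with independent knockout clones. At roughly 2 kb/min, a 20% difference separates the wave fronts by about 12 kb at 30 minutes, which should be resolvable.

Grow cells without feeders, using one 10 or 15 cm dish per sample at 70% confluence. Treat with 100 µM DRB for 3.5 hours, wash three times with warm PBS, and release into warm medium. Add 1 mM 4sU for the final 10 minutes, then lyse directly in TRIzol. Stagger dishes and process the genotypes together, since a two-minute slip at 20 minutes is half your expected effect.

Start with 100 µg of total RNA and add about 1% 4-thiouracil-labeled yeast RNA. This mainly checks pulldown consistency, because rates come from wave position. Fragment with about 0.17 M NaOH for 20 minutes on ice, neutralize and clean up, biotinylate with MTSEA-biotin-XX, and capture on streptavidin beads. Make stranded libraries without poly(A) selection, and aim for 50 to 70 million read pairs each.

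Before committing the libraries, run an RT-qPCR pilot on unfragmented RNA with intronic primers along two long genes. Include an unreleased sample to confirm the block, and check that proximal signal recovers before distal signal. Also test the pulldown with a no-4sU control, which should yield almost nothing.

For analysis, use expressed, non-overlapping genes longer than about 120 to 150 kb so the wave stays within them. Fit front position against time for each gene and replicate. The slope gives the elongation rate, while delayed pause release mainly shifts the intercept. Compare the same genes in both lines, with statistics on replicate-level rates. If your clones vary much, drop the 40-minute point and use four replicates instead.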